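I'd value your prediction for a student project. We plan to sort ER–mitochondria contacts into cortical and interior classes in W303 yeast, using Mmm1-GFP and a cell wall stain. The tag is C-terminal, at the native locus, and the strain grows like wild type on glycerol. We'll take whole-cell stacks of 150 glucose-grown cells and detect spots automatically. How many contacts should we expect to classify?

Most people would first ask whether the tag cripples the tether, but normal growth on glycerol argues against that.

I'm more interested in the step where a detected spot becomes a contact with no second witness. A marker earns its reputation in a limited set of observations, and may also label things nobody examined. In inflamed mouse skin, standard macrophage markers can pick up cells that probably belong to another lineage, and an additional stain, for Ly6G, is needed to separate them.

Your software will pool things in much the same way. Mmm1 is anchored in the ER, so a cluster needn't have a mitochondrion beside it. Your total would run high, and if the extras favour one location, you could mistake them for a class of contacts.

Expect roughly 800 spots, but not all will be contacts. Around a quarter of cells with C-terminally tagged Mmm1 have foci away from mitochondria and without detectable partner subunits. Their origin is unknown, the average can look normal, and brightness isn't an established way to reject them. I'd use endogenously tagged Mdm12 or Mdm34 with a matrix marker, at 0.2–0.3 µm steps. Otherwise, add the matrix marker to your strain, classify only foci adjoining mitochondria in individual slices, and report the fractions of foci excluded and cells affected.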